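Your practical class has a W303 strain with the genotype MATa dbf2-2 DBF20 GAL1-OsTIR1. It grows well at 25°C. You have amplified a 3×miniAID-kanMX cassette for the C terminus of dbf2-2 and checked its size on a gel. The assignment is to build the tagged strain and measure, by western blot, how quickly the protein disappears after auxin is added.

**1. Most people would transform the cassette straight in. When does that fail?**
It fails when dbf2-2 alone supplies the essential activity. In dbf20Δ cells, one or three C-terminal miniAID repeats are lethal even uninduced, so the downstream bypass CDC14-TAB6-1 must come first.

**2. Does that apply here?**
No. This strain retains DBF20, which supports growth even without Dbf2.

**3. How should you proceed?**
Tag directly, select on YPD with G418 at 25°C, and verify the junctions and temperature-sensitive mutations. Induce OsTIR1 with galactose, add auxin and blot timed samples.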